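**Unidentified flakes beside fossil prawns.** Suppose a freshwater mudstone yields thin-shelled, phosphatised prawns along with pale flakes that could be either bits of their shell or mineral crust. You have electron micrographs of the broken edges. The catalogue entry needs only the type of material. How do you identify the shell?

The usual first move is to look for lamination, and it is correct here. Compare each edge, at equal magnification, with cuticle on an undoubted prawn from that mudstone, looking for the same order of layers and similar stacks of fine laminae.

Lamination can mislead when taken as proof of death, because thin-shelled fossil prawn moults can retain it. Your catalogue asks only what the material is, and cuticle is cuticle whether shed or not. Enter the matching flakes as cuticle.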